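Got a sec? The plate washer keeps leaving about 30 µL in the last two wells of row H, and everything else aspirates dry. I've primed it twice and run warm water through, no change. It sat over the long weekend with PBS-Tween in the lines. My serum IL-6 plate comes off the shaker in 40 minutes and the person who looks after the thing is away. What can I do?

Plan to wash this plate by hand, which works perfectly well for IL-6. Flick it out, add about 300 µL of wash buffer per well with a multichannel, soak for 30 seconds and flick again. Repeat for the kit's number of washes, tap it firmly on clean paper towels, and add the next reagent before the wells dry.

The washer probably has dried salt and Tween partly blocking its aspiration pins. Priming mainly flushes the dispense side, so it can miss this. Set up for hand washing first, then give the repair 15 minutes. With the power off, gently run the cleaning stylus or a fine wire up the aspiration pins serving those wells, usually the longer ones. Then soak the tips in warm deionised water and test on a spare plate.

If it has an eight-channel head, one pin serves all of row H, so trouble in only two wells points more towards a tilted plate or carrier. Reseat both and check for dried salt underneath.

Use the washer only if the spare plate empties properly twice, since 30 µL left behind will dilute your next reagent. If this plate has already been through it, flag H11 and H12. A final rinse with deionised water each day should stop the salt building up.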